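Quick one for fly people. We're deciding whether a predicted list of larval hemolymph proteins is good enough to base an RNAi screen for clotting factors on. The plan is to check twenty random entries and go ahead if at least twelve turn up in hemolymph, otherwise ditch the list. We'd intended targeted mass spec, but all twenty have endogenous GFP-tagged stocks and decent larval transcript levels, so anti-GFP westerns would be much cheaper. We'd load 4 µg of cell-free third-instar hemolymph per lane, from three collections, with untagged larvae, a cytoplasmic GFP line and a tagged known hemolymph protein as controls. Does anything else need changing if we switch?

The twelve-of-twenty rule treats every undetected protein as a wrong prediction, so the fate of the list depends on what a blank lane means. Third-instar hemolymph is dominated by larval serum proteins, leaving little of a 4 µg load for everything else. A protein making up one part in a hundred thousand contributes only 40 pg, which an ordinary anti-GFP western may miss.

If twelve or more entries give bands of plausible size, the alternatives to real hemolymph residence are mainly antibody cross-reaction and leakage from damaged cells. Untagged larvae reveal the first, the cytoplasmic GFP line reveals the second, and three collections guard against one bad bleed. Endogenous tagging also makes overexpression an unlikely explanation. With clean controls, a pass would be convincing.

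If fewer than twelve appear, the list might be poor, but a good list containing scarce proteins would look the same. Decent transcript levels argue against silent genes without establishing how much protein circulates. The known hemolymph protein shows that the blot works at its own abundance, which may be far higher than that of the candidates. Nor does it show that each of the other fusions folds, is secreted and retains its tag. Loading much more is only a partial remedy, because the storage proteins eventually distort the lanes and tag problems remain.

These misses could change the decision. If sixteen entries were correct and the westerns detected two thirds of them, the score would be about eleven, and a good list would be discarded. Scarce proteins also matter to the screen, since enzymes that trigger clotting need not be abundant. Targeted mass spectrometry has detection limits too, but it avoids dependence on the tag and gives blank entries an independent chance.

Switch to the westerns, but change the rule so that blanks count as unresolved. If at least twelve entries are positive, start the screen without further work. Otherwise, run targeted mass spectrometry for just the missing entries in untagged hemolymph, proceeding if the combined count reaches twelve and dropping the list if it still falls short.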